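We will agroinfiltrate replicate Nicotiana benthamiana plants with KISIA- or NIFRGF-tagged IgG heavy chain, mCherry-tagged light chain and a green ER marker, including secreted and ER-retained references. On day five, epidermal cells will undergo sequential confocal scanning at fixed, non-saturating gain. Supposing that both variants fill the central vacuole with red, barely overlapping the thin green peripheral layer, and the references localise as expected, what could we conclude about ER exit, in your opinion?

In these epidermal cells, the vacuole presses the cytoplasm and ER into a layer often only around a micrometre thick. It is therefore reasonable to ask whether a bright red lumen could conceal antibody remaining in the adjacent ER.

For that to overturn the interpretation, the hidden pool would have to rival the vacuolar one. The vacuole occupies most of the cell, while the ER occupies at most a few per cent, so an equal amount of antibody in the ER would be roughly tens of times more concentrated. It would appear as a bright red rim and nuclear ring coinciding with green. Blur from the vacuole could obscure a faint signal, but would not erase that one. Sequential, non-saturating acquisition preserves the distinction, and the ER-retained reference shows that retained antibody is detectable with these settings.

The secreted reference adds that the tagged light chain does not fill the vacuole by default. Vacuolar red thus depends on the sequence attached to its heavy-chain partner.

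I would conclude that both KISIA and NIFRGF variants leave the ER efficiently and that the labelled material accumulates predominantly in the central vacuole by day five. A small ER pool in transit is expected during continuing synthesis and does not weaken this. The images establish the destination rather than the route or speed, and they support the conclusion that neither variant is substantially retained in the ER.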